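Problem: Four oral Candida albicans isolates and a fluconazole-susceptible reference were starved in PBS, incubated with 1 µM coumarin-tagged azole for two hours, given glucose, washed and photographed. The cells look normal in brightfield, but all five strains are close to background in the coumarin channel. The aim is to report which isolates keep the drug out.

Scoring these isolates as high-efflux would be unjustified, because the susceptible reference is dark too. Buffer loading suits rhodamine 6G, but tagged azoles can fail to label in PBS, even with glucose. Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, then add 1 µM probe for two hours before washing. Interpret darkness only when the reference lights up. Avoid longer loading, since this active drug can increase its own uptake, probably by damaging membranes. Evidence covers few strains, so check the timing on your reference.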